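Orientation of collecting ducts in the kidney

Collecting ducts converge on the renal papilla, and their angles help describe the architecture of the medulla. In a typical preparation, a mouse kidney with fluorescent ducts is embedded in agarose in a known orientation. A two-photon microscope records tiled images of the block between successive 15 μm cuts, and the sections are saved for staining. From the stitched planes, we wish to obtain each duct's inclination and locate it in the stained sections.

These angles require a reference independent of the tissue. Adjacent planes may agree within 20 μm while small shifts, largely along one axis, accumulate to as much as a few hundred microns. A shift of 2 μm per cut tilts a vertical duct by nearly 8°. Stage coordinates miss movement of the specimen, and tissue registration cannot distinguish drift from oblique ducts. Spheres can, because every slice through a sphere has the same lateral centre.

1. Before embedding, mix fluorescent agarose beads about 90 μm across into the medium. Each will span several sections and must be visible in every imaging modality. Aim for a few hundred per plane, with at least 20 for affine registration.
2. Segment the beads in each stitched plane, for instance by U-Net and watershed. Fit radially symmetric profiles to obtain centres, centre uncertainties σ and radii. Discard poor fits and implausible sizes.
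3. Pair nearest neighbours in consecutive planes, retaining beads found in at least two physical sections.
4. Estimate all plane offsets d at once. For bead b in planes i and j, write r = (x_bi − x_bj) − (d_i − d_j). Hold one offset at zero and minimise Σr²/(σ_bi² + σ_bj²). Do likewise for y.
5. Subtract the offsets. A duct's inclination in the y–z plane is arctan[(Δy − Δd_y)/Δz], with differences taken between its endpoints.
6. Identify each stained section by its bead pattern, allowing for shuffling and flipping. Align it coarsely, then fit an affine transform from its bead centres to the corrected volume.

Finally, confirm that beads withheld from the fit show no systematic lean. Plot the offsets and their uncertainties against depth, and compare any trend with the cutting direction. Blade pressure is a likely but unproven cause, and the magnitude quoted comes from a single instrument. Measurements within one plane, such as duct spacing, are little affected.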